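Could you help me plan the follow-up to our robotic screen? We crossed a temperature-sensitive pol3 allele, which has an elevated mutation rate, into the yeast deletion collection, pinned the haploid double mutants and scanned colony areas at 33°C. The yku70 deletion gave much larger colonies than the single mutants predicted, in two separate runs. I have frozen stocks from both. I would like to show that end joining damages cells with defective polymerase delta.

Begin by finding out how much Pol3 those large colonies contain. If your allele makes an unstable protein, anything that replenishes it will improve growth. A mutator supplies its own suppressors, and each round of pinning favors them, potentially even on cool plates. Repeating the screen repeats that selection, so both runs could mislead you in the same way.

1. Revive the two stocks you scored, along with wild type and the pol3 single mutant. Grow them at permissive temperature, then move them to 33°C until Pol3 is depleted in the single mutant. Try three hours, and adjust with a time course. Immunoblot for Pol3 and a loading control.

2. Judge each double against the single mutant. If Pol3 has returned, that stock cannot reveal how cells tolerate a polymerase shortage. Describe its growth as associated with restored protein, and set the end-joining claim aside. If Pol3 never falls in the single mutant, it may be stable but inactive, and the genetics below must decide.

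3. Delete DNL4 in the pol3 background. Ku also protects telomeres, whereas Dnl4 is dedicated to end joining. If growth does not improve, that pathway is an unlikely explanation.

4. Dissect fresh tetrads for this pair and for important interactions you expected but missed. A suppressed survivor can take over a pinned spot and make a lethal pair look neutral. Blot any rare survivors. A Pol3 degron would provide an independent test.

5. Backcross both stocks to see whether good growth separates from the deletion, add back YKU70, and sequence the pol3 allele. Do this before declaring a suppressor, because the deletion itself might raise Pol3.

Propose your model if Pol3 stays low, the DNL4 deletion agrees, and rescue follows the YKU70 deletion and disappears on complementation. A faint band alone is insufficient, since suppressors can also restore activity or bypass the defect.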